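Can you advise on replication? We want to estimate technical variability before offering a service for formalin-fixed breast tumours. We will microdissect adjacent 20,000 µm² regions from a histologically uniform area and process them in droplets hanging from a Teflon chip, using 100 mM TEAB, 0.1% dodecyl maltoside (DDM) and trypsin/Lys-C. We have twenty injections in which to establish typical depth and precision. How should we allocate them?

Tumour heterogeneity would normally be the first objection, but adjacent cuts from a uniform area keep it small.

What concerns me is that every replicate would share a recipe developed for other vessels. An ingredient that was useful there may be a handicap here, and repetition cannot reveal a handicap common to all samples.

In your case that ingredient is DDM. Teflon probably leaves it little adsorption to block, and in hanging droplets it can depress identifications even at low doses, though no one has established how. You could spend twenty runs carefully characterising a needlessly shallow method, then commit your customers to it.

Treat 13 µL of plain 25 mM TEAB as the leading candidate. Labs don't all agree about the detergent, so let the allocation test it. Give eight injections to regions prepared that way, and eight to matched regions in the same volume and buffer with 0.1% DDM. Use the remaining four for a reagent blank and an empty-membrane blank in each solution. Interleave the runs, search the two sets separately, and compare protein counts and coefficients of variation. The better set then supplies eight replicates for your service specification.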